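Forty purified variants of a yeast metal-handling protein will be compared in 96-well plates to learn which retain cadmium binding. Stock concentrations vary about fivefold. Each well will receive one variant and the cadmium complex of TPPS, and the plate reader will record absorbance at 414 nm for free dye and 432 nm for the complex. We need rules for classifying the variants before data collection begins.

All scored wells will contain 0.1% SDS. Without it, a variant could remove cadmium, bind the freed dye and shift its absorbance back toward 432 nm. We would then mistake a working protein for an inactive one, especially at high loads. The detergent suppresses this dye binding.

Wells will contain 0.05 mg/mL protein, 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0. SDS will go in after the complex forms and before the protein. Since support for this recipe is limited, we will first scan cadmium-free dye in our plates, with and without protein and SDS, to check that the detergent restores the 414 nm maximum.

Variants will be scored as binders when absorbance increases at 414 nm and decreases at 432 nm relative to protein-free wells. Lysozyme at 0.1 mg/mL will be the negative control. Each variant will also have a companion well containing that variant plus EDTA. If neither well responds, the result will be inconclusive.

We will not infer affinities. Hits and key losses will undergo calorimetry without dye or detergent, because SDS may disable less stable variants.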